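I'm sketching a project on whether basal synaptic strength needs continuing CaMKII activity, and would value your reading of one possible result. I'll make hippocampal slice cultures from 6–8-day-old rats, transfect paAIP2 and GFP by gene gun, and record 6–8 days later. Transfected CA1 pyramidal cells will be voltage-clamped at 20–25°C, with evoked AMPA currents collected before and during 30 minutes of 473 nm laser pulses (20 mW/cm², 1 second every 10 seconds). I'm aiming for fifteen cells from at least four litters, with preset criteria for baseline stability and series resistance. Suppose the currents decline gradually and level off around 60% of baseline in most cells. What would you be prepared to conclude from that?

Let's imagine that we credited CaMKII, every cell passed our criteria, and we were wrong. What could have lowered the currents without disturbing the baseline or series resistance?

The light begins exactly when the decline does, so we start there. At 20 mW/cm² and a 10% duty cycle, we deliver an average of 2 mW/cm², or 3.6 J/cm² over the experiment. Even our peak is only 0.2 mW/mm², well below ordinary channelrhodopsin illumination. In a perfused bath, heating should be a small fraction of a degree, whereas a 40% loss would need several degrees or appreciable damage. Photodamage at this dose is also unlikely, particularly in ACSF without the photosensitizers found in culture medium.

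Working further back, we reach the recording itself. Dialysis or drifting stimulation can reduce currents with no change in series resistance, and a short baseline can miss slow drift. This is the more credible rival. Still, healthy AMPA responses generally hold reasonably well for half an hour, with drift of roughly 10–20% being unsurprising. It could inflate our estimate, but it would have to be considerably larger, begin after a flat baseline and settle at a similar level in most cells to explain everything. Recording an untransfected neighbour simultaneously would measure it under the same light and stimulation, and a few cells expressing an inactive paAIP2 would cover transfection too.

We would conclude that the likeliest reading is that continuing postsynaptic CaMKII activity maintains part of basal AMPA transmission in these cultures. We would put that share provisionally at about 40%, and correct it against the neighbours before making a firm claim. We couldn't call the remaining 60% CaMKII-independent, because inhibition may be incomplete, or say that the activity represents stored experience.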